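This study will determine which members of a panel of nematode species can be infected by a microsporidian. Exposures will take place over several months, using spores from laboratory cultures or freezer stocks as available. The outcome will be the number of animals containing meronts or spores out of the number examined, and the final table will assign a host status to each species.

Positives will count regardless of spore storage. Negatives will count only when freshly purified spores were used and the least susceptible known host became infected in the same run.

A permissive control alone will not suffice, because Nematocida ausubeli held for a month at −80°C can infect essentially all Caenorhabditis elegans yet miss Oscheius tipulae. Other pairs will not be presumed safe.

Qualifying negatives will be reported as no infection detected under those conditions, with counts. All other negatives will remain unclassified until repeated with fresh spores and both control hosts.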